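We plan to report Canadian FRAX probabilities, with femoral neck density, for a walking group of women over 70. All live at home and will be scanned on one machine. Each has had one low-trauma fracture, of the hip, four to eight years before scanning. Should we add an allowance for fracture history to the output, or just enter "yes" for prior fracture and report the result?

Best answer. Most people would worry about the surge in risk just after a fracture, but yours are well beyond the two-year window.

The subtler issue is that one "yes" covers many histories, and blending can mask a part that differs sharply. In plants, a combined disease score can hide much reduced yellowing because leaf curling persists. For FRAX to err this way, your group must have a history whose excess risk the blend conceals. Clinical vertebral or multiple fractures do, requiring 1.3 times the major osteoporotic fracture probability, and multiple fractures also require 1.7 times the hip probability.

Your women each have a lone old hip fracture, for which the Canadian model needs no correction, possibly because age and density already capture survivors' risk. Take your second option. Enter "yes" with the femoral neck density, and report both probabilities unchanged.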